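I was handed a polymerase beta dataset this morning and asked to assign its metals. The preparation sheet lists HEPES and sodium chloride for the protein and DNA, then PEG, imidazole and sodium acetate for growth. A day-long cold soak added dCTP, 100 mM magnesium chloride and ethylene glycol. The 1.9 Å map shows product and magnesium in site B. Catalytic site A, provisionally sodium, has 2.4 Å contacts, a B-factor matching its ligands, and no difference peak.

Could anything heavier be left over in A? Had this crystal grown in concentrated calcium, I would try about 0.7 calcium with 0.3 magnesium first, since calcium can outlast a day's soak even when B has exchanged and product has formed. But the growth salt was sodium acetate, and no other solution supplied calcium. There is no excess scattering to explain, either. I can read this site the ordinary way: ten electrons with 2.4 Å contacts point to sodium. I'll keep sodium in A and magnesium in B, and finish refining.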